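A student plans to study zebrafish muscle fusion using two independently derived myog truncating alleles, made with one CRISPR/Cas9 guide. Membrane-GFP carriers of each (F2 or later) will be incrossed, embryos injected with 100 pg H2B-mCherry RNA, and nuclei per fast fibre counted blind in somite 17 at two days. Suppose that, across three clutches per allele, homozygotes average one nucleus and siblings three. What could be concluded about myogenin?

Because both alleles were made with one guide, they could share an off-target mutation, so their agreement is not quite as independent as it appears. To explain the result, however, that mutation would have to arise in both lineages, disrupt fusion, and track with myog homozygosity through successive generations. An unlinked lesion would segregate across mutants and siblings alike. A closely linked off-target site in another fusion gene remains conceivable, but it is far less likely than an effect of truncating a known muscle regulator.

The nuclear label also deserves consideration. Injected RNA can be unevenly distributed and is diluted during development, so faint nuclei could be missed. However, H2B-mCherry is stable and normally easy to see at two days, and embryos within a clutch are injected without knowledge of genotype. Turning three nuclei into one would require losing about two thirds of the labelled nuclei specifically in homozygotes, across six clutches. Neither injection variability nor RNA toxicity plausibly does that.

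A further possibility is that mutants are simply delayed, or that their normally mononucleate slow fibres are being counted. Scoring the same somite controls for the head-to-tail gradient of maturation, and fast fibres are distinguishable by their deep position and oblique orientation. Fusion in somite 17 is well under way long before two days, so a few hours of general delay would not leave essentially every fibre with one nucleus.

The supported conclusion is that myogenin is required for normal fusion of fast myocytes in the embryonic zebrafish myotome. Fast fibres still form in the mutants, but remain largely mononucleate at two days, compared with about three nuclei in siblings. The counts do not establish which target genes mediate the effect, whether the requirement is cell-autonomous, or whether some fusion occurs later.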